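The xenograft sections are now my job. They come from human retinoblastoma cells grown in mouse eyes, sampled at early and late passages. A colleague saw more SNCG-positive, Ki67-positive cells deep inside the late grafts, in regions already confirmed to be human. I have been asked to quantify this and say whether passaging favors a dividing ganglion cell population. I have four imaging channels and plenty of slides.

The host is a mouse, but these cells are human, so I have to allow for cone-like tumor cells expressing SNCG. If I count SNCG with Ki67 alone, I could turn ordinary tumor growth into a new ganglion population. Adding ELAVL3 would not reassure me, because cone precursors can transcribe it too.

My four channels should hold DAPI, Ki67, SNCG and CRX, all on one slide, since serial sections cannot give me both identities for one cell. First I will verify that CRX lights up the grafts and leaves ganglion cells in normal human retina unstained.

Then I will work through z-stacks, matching each SNCG-positive cell body to its nucleus. Only those lacking CRX remain ganglion candidates, and their Ki67-positive share is my cycling fraction. Any that cycle get a follow-up with VSX2 to check for progenitors.

I cannot assume that the overlap in organoids carries over to grafts, so I will measure the CRX-positive share of SNCG-positive cells at each passage. If those cells explain the increase, I will report more SNCG-expressing cone-like cells.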